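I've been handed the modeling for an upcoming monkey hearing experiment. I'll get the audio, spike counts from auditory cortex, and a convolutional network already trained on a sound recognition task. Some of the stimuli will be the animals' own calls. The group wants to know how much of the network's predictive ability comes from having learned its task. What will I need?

I need an untrained comparison. Shuffling the weights would be easy, but in a cochleagram ResNet50 predicting squirrel monkey activity it scores below a fresh network, with calls suffering most. I'd risk crediting that shortfall to learning. Whether other architectures share the penalty remains open, but I needn't settle that to proceed.

I'll rebuild the architecture from its defaults with a few seeds, carrying over no trained weights, biases or normalization statistics. Preprocessing and readout fitting will stay the same. I'll hand back trained minus fresh scores, together with a strong spectrogram regression.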